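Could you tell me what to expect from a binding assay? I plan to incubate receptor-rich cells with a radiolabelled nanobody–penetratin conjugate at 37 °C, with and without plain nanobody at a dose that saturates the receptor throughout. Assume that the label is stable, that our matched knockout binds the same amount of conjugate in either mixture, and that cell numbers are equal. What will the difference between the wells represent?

Most people would first ask whether there is enough competitor, but your dose keeps the receptor saturated.

The subtler question arises whenever a quantity is defined by what a blocker removes. If the blocker also suppresses some other contribution, both losses are booked to one target. Penetratin conjugates are open to this, because plain nanobody can reduce their binding even to receptor-negative cells, which inflates the apparent specificity.

For that error to occur, however, the background has to respond to the competitor. Your knockout binds equally in both mixtures, so the background cancels in the subtraction, however large it is.

Expect the competitor to lower binding to roughly the knockout's level, which may be well above zero because the peptide sticks to cells. The difference will represent receptor-specific binding. Subtract blocked from total as usual, and divide by total if you want the specific fraction.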